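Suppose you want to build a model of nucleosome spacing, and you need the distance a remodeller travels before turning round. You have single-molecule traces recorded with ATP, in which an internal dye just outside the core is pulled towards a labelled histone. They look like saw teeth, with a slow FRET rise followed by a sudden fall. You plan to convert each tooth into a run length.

Those teeth may be failed attempts, because a dye entering the core can hinder sliding. First compare your construct with matched unlabelled and exit-labelled nucleosomes on a native sliding gel, dividing product by total nucleosome intensity. If yours shifts less, keep those run lengths out of your model. Also record enzyme without ATP and with a non-hydrolysable analogue. Binding can supply about half the rise and just as many falls, so only the excess reflects hydrolysis. Laboratories differ on these effects, which is why you should test your own system.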